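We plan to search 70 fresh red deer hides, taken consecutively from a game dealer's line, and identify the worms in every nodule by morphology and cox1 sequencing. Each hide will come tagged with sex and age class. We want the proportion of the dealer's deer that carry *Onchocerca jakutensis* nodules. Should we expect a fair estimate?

**Best answer:** People will ask whether the dealer saves you the lumpy hides, but taking them consecutively prevents that.

You are also judging an animal from a part pulled off it. That gives low counts when the thing sought clings to the part left behind. It happens with *O. flexuosa*, whose nodules mostly stay in the back-muscle fascia, so a claim about which species a herd carries needs carcasses as well as hides.

Your only target, however, is *O. jakutensis* nodules, and those adhere to the hide. Expect a fair estimate, and go ahead. Search each inner surface, especially the lower back and thighs, and divide the number of hides with confirmed *O. jakutensis* nodules by 70.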